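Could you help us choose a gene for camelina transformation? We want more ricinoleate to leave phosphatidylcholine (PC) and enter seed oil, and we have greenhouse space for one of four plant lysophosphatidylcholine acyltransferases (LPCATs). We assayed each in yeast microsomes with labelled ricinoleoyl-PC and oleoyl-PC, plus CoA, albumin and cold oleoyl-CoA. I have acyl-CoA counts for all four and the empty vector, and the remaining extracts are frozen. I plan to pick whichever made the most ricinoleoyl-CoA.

Please analyse the frozen chloroform phases before choosing, because your present ranking rests on leftovers. Ricinoleoyl-CoA is broken down by yeast microsomes some five times faster than oleoyl-CoA, and only oleoyl-CoA gains much protection from albumin. Despite the cold trap, almost all the ricinoleate your candidates transferred will now be free acid.

First, run those phases on thin-layer plates and count each free fatty acid. Check that your acyl-CoA measurements included the precipitated albumin, where most of the ester sits.

Next, calculate transfer for every candidate and acyl group as (acyl-CoA dpm + free acid dpm − empty-vector dpm in both pools) / specific radioactivity. Compare ricinoleate transfer per unit protein and its ratio to oleate transfer.

Then reassay the leaders with and without dithionitrobenzoic acid, added in excess over free thiols to scavenge CoA. It should almost abolish both products. Release that continues points to a phospholipase and should earn no credit.

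Choose the gene with strong, selective, CoA-dependent total transfer. Its effect on oil will still need confirming in seeds.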